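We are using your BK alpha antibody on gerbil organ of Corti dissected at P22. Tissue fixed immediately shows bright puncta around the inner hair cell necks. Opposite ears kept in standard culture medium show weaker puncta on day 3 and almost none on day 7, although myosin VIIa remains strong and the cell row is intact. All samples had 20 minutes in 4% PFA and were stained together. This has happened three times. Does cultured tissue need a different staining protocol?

Probably not. Your fresh tissue stained well in the same run, so the hair cells are most likely losing BK. Standard medium's millimolar calcium closes most resting transducer channels, removing a depolarisation that keeps these cells mature, and BK current fades by about day 5. Myosin VIIa can stay strong regardless, and antigen retrieval is unlikely to help.

To confirm, fix explants on days 0, 1, 3 and 7 and image them with identical settings, looking for diffuse or internal signal. Co-stain for CtBP2 to check antibody access, and extend permeabilisation only if nuclear labelling is also weak. If you can patch, loss of the fast, iberiotoxin-sensitive current would show that functional channels have gone, whereas a preserved current would suggest dispersal.

For normal BK localisation, use freshly fixed tissue or the shortest culture possible. For longer cultures, try about 40 µM free calcium (roughly 2.2 mM HEDTA, checked for your medium). This preserves more BK current, but confirm that puncta persist too.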